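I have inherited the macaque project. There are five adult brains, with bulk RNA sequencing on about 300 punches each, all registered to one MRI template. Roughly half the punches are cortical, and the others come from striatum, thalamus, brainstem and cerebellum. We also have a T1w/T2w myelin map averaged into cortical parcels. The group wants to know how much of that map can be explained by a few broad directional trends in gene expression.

Half my punches lie outside cortex, and they have coordinates too. Dropping them would be natural, but cortex is comparatively uniform, and its trends may be stretches of axes running through the entire brain. Contrasts between structures can help a position-guided fit find those axes, so every punch stays in.

I'll correct animal effects across all structures together, since normalizing each separately would erase those contrasts. Then I'll run partial least squares (PLS) of centered expression X against standardized (|x|, y, z). Cross-validated coordinate prediction, including held-out animals, will set the component count, probably near three. After refitting on everything, my scores are T = XR, where R is the fitted rotation.

Only then do I select cortex, interpolate its scores onto the surface, average within the myelin parcels, and regress myelin on the scores jointly.

The advantage rests on one human atlas and may partly reflect sample count. I'll therefore repeat with cortex-only PLS and bootstrap the R² difference. Spin tests and a coordinates-only baseline will show whether smoothness or position alone explains the agreement.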